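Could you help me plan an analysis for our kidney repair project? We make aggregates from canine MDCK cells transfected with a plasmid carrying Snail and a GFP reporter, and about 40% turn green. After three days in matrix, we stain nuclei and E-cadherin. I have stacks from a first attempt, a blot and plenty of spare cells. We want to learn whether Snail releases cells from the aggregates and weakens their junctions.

Use those spare cells to make separate aggregates with the reporter-only plasmid. This matters more than anything else in the plan. Nongreen cells in a Snail aggregate share contacts, matrix and medium with expressers. Should they detach more readily than the green cells, using them as the reference would make Snail look protective even as total detachment climbs.

1. Match the two sets for aggregate size and percentage transfected, and image them with the same settings.
2. Record each cell as positive or negative, and as interior, edge or detached.
3. Divide detached cells by counted cells for the entire population, for negatives and for positives.
4. From each Snail fraction, subtract the equivalent reporter-only fraction. These give the overall effect, the neighbor effect and the effect in expressers, which includes influences from surrounding cells. Avoid ratios, since control detachment may be zero.
5. Make the same three comparisons for junctional E-cadherin, position by position. Never scale the signal to adjacent negative cells.
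6. Stain for vimentin and N-cadherin as well, because cells partway through a mesenchymal transition can keep their E-cadherin.
7. Measure circularity as 4π × area/perimeter². It drops as strands grow out, even when area barely changes. Your blot can likewise conceal a response by averaging gains and losses.
8. Work out the differences for each independent transfection. Run a pilot and use its variability to set the number of repeats.
9. Present the overall change first, followed by which cells account for it.

I cannot say in advance whether your negative cells will respond. If they do, some may have shed the plasmid or be too dim to detect. Combine dye-labeled, never-transfected MDCK cells with Snail or control transfectants, and score the labeled cells before claiming an effect on neighbors. If the negatives demonstrably match those in control aggregates, comparing within an aggregate is reasonable.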